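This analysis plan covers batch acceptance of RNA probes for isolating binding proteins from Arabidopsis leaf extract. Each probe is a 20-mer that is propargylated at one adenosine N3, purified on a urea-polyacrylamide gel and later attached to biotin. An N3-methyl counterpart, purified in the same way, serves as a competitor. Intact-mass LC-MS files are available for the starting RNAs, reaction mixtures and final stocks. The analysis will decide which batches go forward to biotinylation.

A denaturing gel lies between N3 alkylation and the final measurement, and that changes the mass of a correct probe. The alkylated ring opens with water, and the resulting formamide goes on to lose its formyl group. Requiring simple propargyl addition would therefore reject usable batches.

We will subtract the starting mass from each deconvoluted product mass and assign +38.02 Da as ring intact, +56.03 as formamide and +28.03 as deformylated aminoimidazole. Probes should read +38 in the reaction mixture and essentially only +28 in the final stock. Acceptance will also require a gel shift after a small copper-catalysed reaction with biotin azide, since the aminoimidazole keeps its reactive alkyne.

Methyl adducts, like allyl adducts, convert incompletely. The competitor may therefore pass with a mixture of +14.02, +32.03 and +4.03 Da.

Ambiguous probe batches will be digested and examined in positive mode at m/z 296.13, 324.13 and 306.12. Absence of a new 260 nm peak will not count against them, because the product appears weakly absorbing and can overlap guanosine. As the responsible purification step is unknown, any workup change will prompt a fresh search for all three forms.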